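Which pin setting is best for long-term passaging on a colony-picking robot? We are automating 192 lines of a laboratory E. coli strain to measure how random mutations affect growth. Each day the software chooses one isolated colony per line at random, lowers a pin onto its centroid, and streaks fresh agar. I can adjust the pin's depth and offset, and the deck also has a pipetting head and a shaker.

Program it to recover the entire colony, disperse it fully in sterile PBS, and promptly plate a dilution of that mixture. If the head cannot collect everything, including the rim, use a loop by hand.

Any fixed pin position selects the same kind of cell daily, however randomly colonies are chosen. The centroid tends to give slower-growing lines that withstand stress better, exaggerating mutational damage, while an outward offset favors fast growers and hides damage. The size on a robot is unknown, but running pinned lines beside mixed ones would reveal it.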